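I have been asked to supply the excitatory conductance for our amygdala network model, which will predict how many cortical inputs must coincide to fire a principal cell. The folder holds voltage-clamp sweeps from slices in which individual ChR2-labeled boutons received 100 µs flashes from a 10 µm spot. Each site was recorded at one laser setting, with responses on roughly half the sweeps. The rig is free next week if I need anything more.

Responses on only half the sweeps suggest that these boutons were near optical threshold, where release need not be all-or-none. A weak photocurrent may depolarize the bouton slowly and admit only enough calcium for about one vesicle. The successes would then be late, scattered in time and miniature-sized, perhaps 40% of the real unitary current. My model could demand two or three times too many inputs, and dropping the failures would not rescue it.

That effect rests on limited evidence from another synapse, its mechanism is inferred, and other labs' findings vary. I need to test it here with new recordings.

1. At each isolated spot, I will step up the energy, calculated as power times duration, starting below threshold and taking 80–100 sweeps per level.
2. I will detect events for at least 10 ms after the flash, then graph failures, success size, latency and latency SD separately.
3. I will fit a sigmoid to mean response against energy and align sites by dividing energy by its half-recruitment value. One setting cannot serve them all.
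4. I will measure at the lowest energy where success size and failures are both flat and onsets are tight. This choice matters most. Growth on the way there need not mean another axon, but a later step would worry me.
5. I will get isolation from spot size, shifting the beam in 2 µm increments at that energy to see the response vanish within about 10 µm. Going brighter would only enlarge the activated area.
6. I will verify TTX block and compare sizes with miniature and electrically evoked events, since TTX sensitivity cannot establish normal release.

Then I can calculate g = I/(Vhold − Erev) from the plateau successes and give the modelers the plateau failure rate as a separate parameter.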